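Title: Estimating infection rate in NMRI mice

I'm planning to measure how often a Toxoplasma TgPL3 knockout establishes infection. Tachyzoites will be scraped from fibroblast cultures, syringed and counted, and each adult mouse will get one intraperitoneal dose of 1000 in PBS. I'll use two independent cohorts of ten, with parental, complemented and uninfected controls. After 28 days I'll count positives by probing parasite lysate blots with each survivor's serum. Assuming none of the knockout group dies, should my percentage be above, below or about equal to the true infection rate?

Let's ask how a mouse could end up in the wrong column. We would overcount if it made antibodies to the inoculum without ever being infected, since dead parasites still contain antigen. So how much are we giving? At very roughly ten picograms of protein per tachyzoite, 1000 parasites supply around ten nanograms, spread over many proteins and given once without adjuvant. Immunising with killed material usually takes micrograms, often with boosts. We are probably a hundredfold or more short of that, so a convincing multiband blot is much better explained by parasites that multiplied. Fibroblast debris from scraping is also heavily diluted in reaching this dose, and is unlikely to produce that pattern.

We would undercount if an infected mouse failed to seroconvert. An attenuated knockout might generate less antigen, but it would have to be cleared almost immediately to escape notice. Adult immunocompetent mice normally have strong IgG responses to Toxoplasma within two to three weeks, so day 28 leaves enough time even for a fairly slow infection. The uninfected sera show us the background bands.

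Finally, testing only survivors could remove infected animals from our count. That may matter for the parental and complemented groups, where deaths from toxoplasmosis should count as infections. With no knockout deaths, though, we test all twenty mice and lose nobody from the denominator.

So we should expect your percentage to be about equal to the true infection rate, with each mouse contributing five percentage points. It tells us how many mice became infected at this dose, including any that later cleared the parasite, and does not by itself establish that cysts persist.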